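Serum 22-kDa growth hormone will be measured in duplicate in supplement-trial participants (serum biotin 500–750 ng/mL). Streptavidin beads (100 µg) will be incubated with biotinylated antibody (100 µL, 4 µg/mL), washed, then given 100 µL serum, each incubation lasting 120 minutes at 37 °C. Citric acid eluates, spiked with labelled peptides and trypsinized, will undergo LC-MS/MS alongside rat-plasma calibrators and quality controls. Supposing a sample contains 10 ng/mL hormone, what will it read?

The main question is whether serum biotin can remove the capture antibody. A 100 µL sample contains 50–75 ng of biotin, or about 200–300 pmol, compared with about 2.7 pmol of antibody and 0.045 pmol of hormone. That is probably enough to fill most or all vacant streptavidin sites. However, the antibody is bound and washed before serum arrives, so biotin cannot block its attachment. It can only occupy a site after an existing bond has dissociated.

At 37 °C, a single biotin–streptavidin bond has a half-life of several hours, so an antibody held by only one biotin could suffer appreciable loss in 120 minutes, roughly a fifth or more. Conventionally biotinylated antibodies carry several biotins, however, and here they have had two hours to attach to a surface with a large excess of sites. Most should be held at two or more points, all of which must release. A bias beyond 15% would require a largely singly tethered preparation, and a loss of a few percent is more likely. Any such loss would go uncorrected, because the labelled peptides are added after capture and the rat plasma lacks the extra biotin.

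The other matrix difference is human growth hormone binding protein, which could compete for the hormone. Its concentration is roughly 1 nM and its binding is reversible, whereas the antibody is equivalent to about 27 nM and has two hours to act. It should therefore have little effect, and ordinary capture and elution losses will be shared by the calibrators.

The sample should read close to 10 ng/mL, within normal assay error of roughly 10–15%, without meaningful biotin interference. A human serum control tested with and without 750 ng/mL biotin would confirm this for the particular antibody conjugate.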